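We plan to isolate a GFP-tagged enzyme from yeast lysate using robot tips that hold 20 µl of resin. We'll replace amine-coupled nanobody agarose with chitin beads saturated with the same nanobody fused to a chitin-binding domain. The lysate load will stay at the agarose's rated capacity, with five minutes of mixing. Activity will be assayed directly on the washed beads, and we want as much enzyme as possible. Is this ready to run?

People usually fret that elution will strip off the anchored nanobody, but you never elute.

My concern is that you're changing how a ligand is attached while leaving no spare room in the bed. Orientation can make each molecule more useful while fewer are accommodated, probably because anchors and linkers claim part of the surface. For streptavidin anchored on dextran, the net result can be half the capacity of ordinary amine coupling.

Whether chitin and your nanobody behave that way needs measuring, since another support could reverse the order. If they do, the tips will overflow, and you might read the lower activity as enzyme damaged by the new beads.

Run one comparison first. Work out nmol of nanobody per ml of settled resin for each, using the entire fusion's mass for the chitin version. Overload both with tagged enzyme for your actual five minutes, and subtract the GFP in the unbound fraction and washes from the input. With only 20 µl available, adopt whichever has the larger density multiplied by enzymes bound per nanobody, even if its individual nanobodies perform worse. Then load to about 80% of that capacity.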